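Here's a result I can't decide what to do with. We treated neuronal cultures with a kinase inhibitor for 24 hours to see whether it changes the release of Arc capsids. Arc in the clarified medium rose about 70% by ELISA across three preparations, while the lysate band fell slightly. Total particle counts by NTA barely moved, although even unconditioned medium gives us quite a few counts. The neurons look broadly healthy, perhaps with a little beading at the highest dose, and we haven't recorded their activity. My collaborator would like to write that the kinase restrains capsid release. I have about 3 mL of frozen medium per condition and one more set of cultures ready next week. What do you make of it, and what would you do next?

You have a reproducible rise in extracellular Arc, but it's too early to say the kinase restrains capsid release. For now I'd write that "inhibitor treatment increased Arc in the medium."

My first concern is leakage, given the beading, because a little damage can add a lot to a small extracellular pool. Next is altered firing, which changes Arc expression and release, and then a direct effect on export. The lysate dip fits either leakage or export. The flat NTA tells you little, since Arc particles are probably a small minority above that background.

Thaw the medium once and keep some as input. Spin 1 mL at 100,000 g for 90 minutes, or use a small size exclusion column, and run the ELISA on particulate and soluble fractions. If the extra Arc is soluble, capsid release becomes unlikely. With another 1 mL, compare no protease, proteinase K, and proteinase K plus Triton, stopping digestion before the assay. Protection lost with detergent indicates membrane enclosure. Use the same lysis conditions for all ELISA samples, since exposing hidden Arc could itself raise the reading. Freezing can rupture vesicles and reduce LDH activity, so confirm on fresh medium.

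Next week, I'd prioritize vehicle, a dose that causes no beading and a structurally unrelated inhibitor of the same kinase, each with and without 1 µM TTX. Sample at about 6 and 24 hours, measure LDH and lysate Arc, and repeat the fractionation. Lyse a spare well completely to compare the percentages of Arc and LDH released, which shows whether leakage could account for the rise. TTX lowers Arc expression, so express release as a fraction of total.

If both inhibitors raise protected, particulate Arc without extra LDH, even in TTX, you can reasonably argue that the kinase limits vesicular Arc release. Saying "capsid" still needs structural evidence or an assembly-defective mutant. If Arc tracks LDH, lower the dose and shorten the exposure before pursuing it.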